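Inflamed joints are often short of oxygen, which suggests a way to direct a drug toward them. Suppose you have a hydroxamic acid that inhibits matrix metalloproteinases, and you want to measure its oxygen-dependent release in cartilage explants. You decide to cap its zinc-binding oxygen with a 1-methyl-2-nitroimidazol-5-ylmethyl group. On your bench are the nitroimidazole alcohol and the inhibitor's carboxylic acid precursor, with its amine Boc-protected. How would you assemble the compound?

Make the protected hydroxamic acid, and then alkylate it. The familiar alkoxyamine coupling serves you badly here because the hydroxylamine carrying this cap is unstable. So deprotonate your hydroxamic acid with sodium hydride in dry DMF, for 20 minutes at −5 °C, add the chloromethyl nitroimidazole, and leave it for 18 hours at room temperature. Roughly 70–85% O-alkylation is a fair hope, though an untried scaffold needs a trial reaction and carbon NMR confirmation. Respect the chloride as a potent alkylator, work small, and never heat this mixture, which can run away.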